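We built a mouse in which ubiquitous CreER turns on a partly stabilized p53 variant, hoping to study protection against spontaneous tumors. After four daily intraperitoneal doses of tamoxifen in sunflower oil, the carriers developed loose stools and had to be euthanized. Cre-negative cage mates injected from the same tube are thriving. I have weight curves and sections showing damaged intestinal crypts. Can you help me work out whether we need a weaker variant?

Curves like yours arise from two things happening together: p53 starts accumulating, and the abdomen receives a bolus of tamoxifen in oil. That combination can wreck an intestine that would tolerate either alone. Your cage mates experienced only the injection, so their health cannot establish that the variant is lethal by itself.

Before redesigning it, get approval to induce a few carriers subcutaneously at unchanged doses. The usual schedule above 20 g is 3 mg once, followed by 2 mg on each of the next three days. This route can spare the gut while switching the allele about as well. Include Cre-positive wild types, take weights every day, and collect intestine 5 and 10 days after starting.

Compare allele-specific PCR and p53 staining with time-matched tissue from intraperitoneally dosed carriers. Equal induction with healthy crypts means the delivery contributed, and your variant may be usable. Weaker induction leaves the question open.

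This effect is known only from limited work on E3-dead MDM2, so your variant could still prove harmful by either route.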